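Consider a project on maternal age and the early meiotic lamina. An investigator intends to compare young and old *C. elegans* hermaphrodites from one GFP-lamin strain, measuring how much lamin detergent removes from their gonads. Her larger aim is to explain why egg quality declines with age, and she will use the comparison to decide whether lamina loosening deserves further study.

A decision to abandon the lamina needs more support than equal extraction. Some partial phosphorylation mutants of this worm shed lamin in detergent much as wild type does, while lacking the normal decline in rim-to-interior lamin ratio on entering meiosis. If aging caused a comparable defect, extraction would overlook it.

The ratio should therefore be a primary measurement. Begin with about five unextracted gonads per age, imaged as single confocal planes and scored blind. For each nucleus, calculate R = (rim − background) / (interior − background). For each gonad, calculate Q = mean transition-zone R / mean mitotic R. Identify the zones by nuclear morphology, as their lengths can change with age.

Establish that Q is below one in young animals, then compare ages directly, using gonads as replicates and enlarging the sample if confidence intervals are broad. Extraction of separate gonads helps indicate severity.

If older animals show a smaller decline despite normal extraction, the investigator should report a partial defect and keep the lamina in her study of egg quality.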